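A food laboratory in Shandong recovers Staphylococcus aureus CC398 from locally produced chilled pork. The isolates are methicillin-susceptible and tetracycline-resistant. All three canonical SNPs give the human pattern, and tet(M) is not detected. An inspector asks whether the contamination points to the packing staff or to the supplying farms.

1. Why does it matter that the pork was produced in China?

China has an animal-adapted CC398 clade, mostly methicillin-susceptible but including pig MRSA, that types as human. The SNP result excludes only the classic livestock lineage, so it cannot implicate the packers.

2. How should the laboratory establish ancestry?

It should sequence the isolates and build a recombination-masked core-genome tree with international references and regional animal, worker and patient genomes. Chinese animal genomes, including susceptible ones, are the essential addition. After mapping hosts, SCCmec, resistance genes and scn, chp and sak, it should assign only well-supported placements.

3. Which findings would point towards the farms?

Membership of the regional animal clade, without a complete immune evasion cluster, would indicate livestock ancestry. Finding tet(L) would support this and could explain tetracycline resistance without tet(M). Clustering with human isolates and retaining immune evasion genes would favour human ancestry. Because workers can carry animal strains too, confirming the route requires samples from staff and incoming carcasses.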